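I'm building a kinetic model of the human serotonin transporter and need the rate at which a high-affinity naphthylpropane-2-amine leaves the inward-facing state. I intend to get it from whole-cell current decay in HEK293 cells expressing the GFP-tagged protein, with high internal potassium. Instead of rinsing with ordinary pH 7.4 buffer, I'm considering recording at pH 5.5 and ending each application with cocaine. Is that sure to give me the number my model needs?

Decay in plain buffer cannot separate slow release from rebinding, so an ordinary rinse could put a falsely slow step into your model. These amines can also give small currents and bell-shaped curves at pH 7.4. Acid restores saturation but can leave rebinding.

Still, no, your approach isn't sure to give that number. It is the right experiment, but decay matching serotonin's provides only a lower limit on the off-rate.

Findings vary between labs, so first compare both substrates at both pH values. Substitute 10 mM MES for 10 mM HEPES at pH 5.5, hold the pipette at pH 7.2, and keep acid only if it helps and spares serotonin's response.

Then jump from 1.5 µM amine directly into 100 µM cocaine within 100 ms, with buffer washouts for comparison. Handle serotonin identically and fit single exponentials. Repeat at 15 µM, which can decay somewhat more slowly. If a tail persists, lower the concentration and check the blocker's speed.

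If the rates match, enter your value as a lower bound under those ionic conditions, and let the model's off-rate vary above it.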